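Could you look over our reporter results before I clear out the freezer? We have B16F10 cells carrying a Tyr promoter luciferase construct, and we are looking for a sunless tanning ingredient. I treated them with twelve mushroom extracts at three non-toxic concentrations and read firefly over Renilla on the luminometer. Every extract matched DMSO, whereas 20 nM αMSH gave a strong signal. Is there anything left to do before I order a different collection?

Keep the extracts for another round. Your reporter cells have no keratinocytes feeding them αMSH, so an extract that boosts the response to that hormone could read just like DMSO. Your control works because it supplies the missing input itself.

Start with an αMSH curve from 0.02 to 20 nM. Pick the highest dose that leaves the reporter, native transcripts, tyrosinase activity and melanin unmoved, probably around 0.2 nM. Avoid using 20 nM as the background, because it could swamp a boost.

Next, repeat each extract with and without that low dose, added at the same time. Include solvent-matched vehicle, low-dose-only and 20 nM wells. At 72 hours, divide each combination's normalized signal by the low-dose-only value, and test the extract-by-hormone interaction by two-way ANOVA on log signals.

An extract that responds only in combination is a potentiator. Confirm it by qPCR, tyrosinase and melanin assays with the low dose still present. There is too little evidence to predict how many you will recover, but this plate will check that cheaply.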